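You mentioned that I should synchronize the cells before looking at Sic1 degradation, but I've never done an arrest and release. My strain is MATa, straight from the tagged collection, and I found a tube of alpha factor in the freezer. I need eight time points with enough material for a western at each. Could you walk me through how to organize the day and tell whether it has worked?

Assume your strain is BAR1, as the standard collections are, so it degrades alpha factor and needs about 5 µg/mL. Test the old tube on a small culture beforehand, and start an overnight the evening before.

In the morning, dilute into 100 mL YPD at OD600 0.1 and grow at 30°C to about 0.3. Save an asynchronous sample, add alpha factor, and add the same again after an hour. Meanwhile, label tubes and warm fresh medium. By about two hours, over 90% of cells should be unbudded, many with shmoos. If they aren't, allow another 30 minutes, then try again with fresh peptide and a thinner culture.

Take your zero sample, then quickly filter or spin the rest, wash twice and resuspend in the same volume of warm YPD. Leftover pheromone is the usual cause of a poor release. Collect 10 mL at 10, 20, 30, 40, 50, 60 and 75 minutes. Spin briefly, resuspend in cold 20% TCA and keep on ice for bead beating. Each sample will cover several westerns.

Also fix 0.5 mL in 70% ethanol at each point for bud counts or flow cytometry. In a good release, Sic1 starts strong and largely disappears by 30 to 40 minutes, as most cells bud together. Its return near the end is normal as cells leave mitosis.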